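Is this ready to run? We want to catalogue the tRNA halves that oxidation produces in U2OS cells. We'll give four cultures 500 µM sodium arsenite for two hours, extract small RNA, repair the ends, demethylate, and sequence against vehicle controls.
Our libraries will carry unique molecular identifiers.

Library bias is the usual worry, but end repair and demethylation address its main sources. I'm more concerned that one chemical stands for a whole kind of stress. Reactive compounds do several things, and a response needn't come from the best-known one.

Arsenite frees RNases from their inhibitor RNH1, yet the antioxidant N-acetylcysteine (NAC) can leave both release and cleavage untouched. Your catalogue could credit oxidation with halves made another way. Peroxide is no substitute: it inhibits RTCB, the ligase that probably reseals nicked tRNAs, without detectably freeing the RNases.

Switch to 100 µM menadione for two hours. It does both, gives more halves, and loses its effect with NAC. Results vary between labs, so before sequencing, compare vehicle, menadione, 5 mM NAC, and menadione plus NAC on a northern blot for 5′ tRNA-Gly-GCC. NAC should eliminate the induced halves. Since it can react directly with menadione, confirm with a non-thiol antioxidant, then make your libraries.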